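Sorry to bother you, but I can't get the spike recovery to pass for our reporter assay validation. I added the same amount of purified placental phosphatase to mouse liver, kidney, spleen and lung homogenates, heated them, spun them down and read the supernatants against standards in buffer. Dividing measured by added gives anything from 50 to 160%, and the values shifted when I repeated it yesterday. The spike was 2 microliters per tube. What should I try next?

My first suspect is the 2 µL spike, since small pipetting errors could explain both the scatter and the daily shift. Dilute the enzyme fresh in Tris-buffered saline with 0.1% BSA to limit sticking, and add 20 µL to 180 µL of homogenate. Spike buffer identically as your reference, with three separate tubes of each.

The calculation also needs an unspiked portion of each homogenate, given diluent alone. Recovery is spiked minus unspiked, divided by added. Otherwise, mouse phosphatase that survives heating inflates the result, especially in kidney, where background can stay high even after an hour at 65 °C. Aim for a spike in the middle of your curve and several times above background, diluting the kidney homogenate first if needed.

If recovery stays low, enzyme may be lost with the heated pellet, or the extract may suppress the signal. You can separate these in the same run by spiking one set before heating and another after spinning. Low recovery only in the first means processing loss, so dilute the homogenate before heating and check that the block is at 65 °C. Low recovery in both means interference, so try fivefold and tenfold dilutions.

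A common target is 80 to 120%. If an organ remains consistently outside that, prepare its standards in blank homogenate and take them through the whole procedure.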